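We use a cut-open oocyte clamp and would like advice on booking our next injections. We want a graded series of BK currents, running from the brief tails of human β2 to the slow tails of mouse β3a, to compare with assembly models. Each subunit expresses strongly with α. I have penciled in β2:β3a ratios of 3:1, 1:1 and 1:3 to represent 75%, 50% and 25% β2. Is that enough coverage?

Move the series to 1:4, 1:8, 1:12 and 1:24, keeping β2:α near 1:1. Whichever clamp you use, β2 has a competitive edge of about fourfold or more. Your proposed midpoint would resemble pure β2 despite β3a's faster inactivation, and even 1:3 would probably remain mostly β2.

Transcribe the cRNAs together, use one set of stocks and one oocyte batch, and include each β separately. Describe composition as p = sQ2/(sQ2 + Q3), where the Q values are doses and s is one fitted factor for the entire series.

Intermediate tails alone cannot settle assembly, so take inside-out patches from sibling oocytes. Digest them to completion with timed pulses of 0.05 mg/ml trypsin in zero calcium, and normalize steady currents to the endpoint. The controls supply domain survival curves a = exp(−t/τ2) and b = exp(−t/τ3), which must differ. Fit all ratios jointly, freeing only s, to [1 − pa − (1 − p)b]^4 for random mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Compare residuals at each ratio, then label your cut-open recordings with the better model's p values.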